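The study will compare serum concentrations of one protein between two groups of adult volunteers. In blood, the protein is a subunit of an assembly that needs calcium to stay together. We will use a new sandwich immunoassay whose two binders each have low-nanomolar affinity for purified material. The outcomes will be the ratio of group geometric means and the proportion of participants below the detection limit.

No sample will be classed as low until the diluent has been qualified. High affinity is insufficient assurance: one nanobody pair binds purified C1r/C1s tightly in calcium but misses serum C1r unless EDTA is present. Should our assay share that behavior, both outcomes would be distorted by false negatives.

Before unblinding, we will run pooled serum, target-depleted serum and a non-saturating purified standard, each with and without 5 mM EDTA, in duplicate on a single plate. The starting serum dilution will be 1:100.

The deciding contrast will be the change in pooled serum signal. An increase will count only if depleted serum remains close to blank and the standard remains detectable. Concentrations will enter the group comparison once spike recovery and agreement across dilutions are acceptable in the selected buffer.

If EDTA meets the three signal criteria, all participant samples, calibrators and controls will receive it. If it fails, we will omit it and investigate any weak serum response before thawing participant samples.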